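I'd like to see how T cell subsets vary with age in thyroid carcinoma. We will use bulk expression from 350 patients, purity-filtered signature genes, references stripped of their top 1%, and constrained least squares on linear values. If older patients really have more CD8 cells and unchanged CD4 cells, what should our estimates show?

You are asking two near-twins to share one measurement. When a supply is fixed, giving more to one recipient shortchanges the other. Extra cystine transporter in engineered cells tends to underperform, probably because other transporters claim the partner that brings it to the surface.

Your estimates may follow the truth. However, a very abundant gene can dominate the squared error and steer shared T cell signal toward CD8, inventing a CD4 decline, or steer it the opposite way.

Trimmed references won't protect you from genes that are extreme only in tumors, so check the CD4–CD8 correlation first. At -0.3 or below, hold off interpreting or merging. Collect every tumor's top signature gene, drop the entire collection from tumors and references, and refit. Repeat until r exceeds -0.3, and test age against those estimates.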